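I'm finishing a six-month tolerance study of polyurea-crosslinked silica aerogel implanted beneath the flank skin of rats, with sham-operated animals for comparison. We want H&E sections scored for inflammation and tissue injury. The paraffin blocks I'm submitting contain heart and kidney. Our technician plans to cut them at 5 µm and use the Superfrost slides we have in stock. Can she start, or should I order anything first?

She can start with the slides you have. Egg albumin-coated glass is called for when a section passes through the aerogel itself, because that material readily detaches from Superfrost during staining and leaves a gap. Your implants were under the skin, and these blocks hold heart and kidney, so there is no slice of implant to lose. Both organs normally adhere well to standard slides. Cut, dry and stain them by your routine protocol, then have the implanted and sham groups compared by someone who does not know which is which.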